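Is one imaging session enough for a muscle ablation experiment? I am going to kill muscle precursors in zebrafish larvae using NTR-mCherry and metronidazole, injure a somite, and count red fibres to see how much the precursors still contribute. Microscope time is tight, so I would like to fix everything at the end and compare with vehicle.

**Best answer:** Keep them alive, because you need each fibre's history. Injury after this ablation makes fibres temporarily red, which inflates the apparent contribution by an unknown amount, and vehicle fish will not show it. A fixed sample cannot tell you which label would have faded or which was there already. Take matched 3D images of the same somites before injury, roughly two hours afterwards, and on days one and two. Report counts with and without the early, fading fibres, and use lasting label gained after the first few hours as your result.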